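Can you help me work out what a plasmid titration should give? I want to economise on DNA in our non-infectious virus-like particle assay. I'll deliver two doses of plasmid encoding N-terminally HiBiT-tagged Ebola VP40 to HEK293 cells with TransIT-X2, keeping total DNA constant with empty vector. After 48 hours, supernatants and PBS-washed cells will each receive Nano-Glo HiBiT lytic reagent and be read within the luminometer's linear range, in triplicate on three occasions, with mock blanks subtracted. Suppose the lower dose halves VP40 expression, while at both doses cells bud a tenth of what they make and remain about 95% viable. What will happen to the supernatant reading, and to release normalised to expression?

Let's say the high dose makes 100 units of VP40, so 10 bud and 90 stay in the cells. The low dose makes 50, so 5 bud and 45 stay. VP40 assembly could in principle depend on concentration, but we have stipulated the same budded fraction.

Now we ask what else the reagents do. The lytic detergent opens particles so LgBiT can reach the tag, but that leaves budded and leaked protein indistinguishable. If the 5% of dead cells spilled everything, we would add roughly 4.5 units to our 10, which is about a third of the supernatant signal. That matters for absolute budding efficiency, but at the low dose we would add roughly 2.25 to 5, preserving the proportion. To change the comparison, the leaked fraction would have to differ between doses. TransIT-X2 can stress membranes, but with constant total DNA, the same reagent volume and equal viability, we have little reason to expect that.

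Next we look at the medium and wash. Serum and phenol red can alter light output relative to cells in PBS, and washing can dislodge loosely attached HEK293 cells. Both can shift the supernatant-to-cell ratio, and subtracting blanks corrects neither. With identical handling, though, they multiply both doses by about the same factor.

So we expect the blank-subtracted supernatant reading to halve, the cell reading to halve, and normalised release to stay unchanged. After accounting for the volumes sampled, that is ideally 0.10 as supernatant over total, or 0.11 as supernatant over cells, with leakage and medium effects shifting both doses alike. We can use the lower dose, provided its supernatant signal remains comfortably above the mock blank.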